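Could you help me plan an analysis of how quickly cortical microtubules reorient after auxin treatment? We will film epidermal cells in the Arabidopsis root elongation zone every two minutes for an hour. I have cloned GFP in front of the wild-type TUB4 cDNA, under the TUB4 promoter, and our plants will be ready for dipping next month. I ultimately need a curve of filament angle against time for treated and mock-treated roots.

Change Thr166 of TUB4 to alanine before you dip those plants. Your angles depend on visible filaments, and in roots the wild-type fusion stays largely cytosolic, so your software would be assigning directions to haze. T166A strongly improves incorporation. Extra transformants are unlikely to rescue the present construct, and 35S expression harms growth and survival.

1. Mutate codon 166, counting from tubulin's own start methionine. Keep the native promoter and N-terminal GFP.
2. Screen about ten independent lines in the elongation zone for crisp filaments on a dim background, and confirm them with an independent microtubule label.
3. Check elongation, skewing and cell-file twisting against untransformed roots, because the evidence for normal growth is only qualitative.
4. For each cell and frame, measure the dominant filament angle from the root axis, on a scale of 0 to 90 degrees. Average within each root and plot both treatments against time.

Normal dynamics have not been established for this reporter, so confirm the reorientation speed with an unrelated marker.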